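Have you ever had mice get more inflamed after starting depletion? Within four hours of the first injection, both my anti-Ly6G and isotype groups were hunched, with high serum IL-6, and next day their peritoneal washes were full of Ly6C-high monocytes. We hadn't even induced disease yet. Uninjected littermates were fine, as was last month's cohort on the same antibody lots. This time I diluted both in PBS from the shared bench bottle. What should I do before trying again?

That pattern points strongly to endotoxin or bacterial contamination in the shared PBS. Both groups reacted, the same lots were fine last month, and high IL-6 within hours followed by monocyte influx fits a microbial stimulus. Less likely, the stocks have become contaminated or aggregated since then.

1. Discard the dilutions, take the PBS out of use and warn its other users. Have veterinary staff check any mice still hunched.
2. Run an LAL endotoxin assay on the PBS and both stocks, and culture the PBS. A negative culture doesn't exclude endotoxin, and neither filtering nor ordinary autoclaving reliably removes it.
3. Prepare fresh doses in a hood with unopened, certified low-endotoxin PBS or injectable saline and pyrogen-free plastics. Aim for stocks below 1 EU per milligram, and replace any that are cloudy or were entered with a tip that touched the suspect PBS.
4. Pilot two or three mice each with fresh PBS, isotype and anti-Ly6G, checking behavior and IL-6 at four hours and peritoneal cells the next day. If all are quiet, go ahead. If only the antibody groups react, replace the stocks. If PBS alone does it, review supplies and injection technique.

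Start the real experiment with new mice, because endotoxin exposure can alter innate responses for weeks after they look recovered. Keep single-use diluent aliquots just for injections.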